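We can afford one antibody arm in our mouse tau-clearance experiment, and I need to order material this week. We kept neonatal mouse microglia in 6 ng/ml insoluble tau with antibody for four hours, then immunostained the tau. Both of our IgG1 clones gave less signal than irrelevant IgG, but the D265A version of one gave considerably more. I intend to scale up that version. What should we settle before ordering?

Settle the choice of antibody first, because you may be ordering your poorest clearer. After four hours of continuous exposure, staining shows what entered minus what was degraded. D265A complexes apparently still enter but are cleared poorly without Fcγ receptor engagement. They can roughly double the signal, whereas an effective IgG1 may halve it.

Rescore using S, the above-background tau spot area per viable cell. Calculate R = S(candidate)/S(isotype) within each preparation, and rank by 1 − R across 0.01–10 µg/ml and three preparations.

Next, check why the parent clones look dim. The D265A rebound already argues against masking for its parent. Test the other with anti-CD16/CD32, starting 1.5 hours ahead and titrating up to about 3 µg/ml. Titrate chloroquine from one hour ahead, with and without antibody. Rescue supports lysosomal involvement, though it includes basal degradation. Confirm acidic delivery using pHrodo-labelled antibody with and without tau.

Order the strongest lowerer that passes. This culture result has a narrow evidence base, so benefit in mice remains for your experiment to establish.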